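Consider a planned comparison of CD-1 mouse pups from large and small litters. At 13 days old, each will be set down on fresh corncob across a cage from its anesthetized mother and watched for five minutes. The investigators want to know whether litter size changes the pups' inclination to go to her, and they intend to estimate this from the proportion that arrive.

Arrival requires moving, then reaching the mother. Let m be the probability of moving and a the probability that a moving pup arrives. The expected proportion arriving is m × a.

Assume, for illustration, that the floor sets m equally in both groups. Their difference is then m × (a₁ − a₂), which vanishes as m approaches zero. If m differs between groups, immobility can instead pass for weak attachment. We therefore need m to be high and separately measured.

At the bench, most 13-day-old C57BL/6J pups freeze on wholly clean bedding, for unknown reasons. About nine in ten normally reared ones approach on 30 cc of soiled home-cage bedding mixed with 100 cc of clean corncob. That benefit rests on experience, without side-by-side proof, and needs checking in CD-1 mice.

In one session, randomize control littermates from several litters to clean corncob or their own litter's mixture. Score immobility and approach for five minutes with the mother present. Adopt the mixture if it reduces freezing, and report both measures in the litter-size comparison.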